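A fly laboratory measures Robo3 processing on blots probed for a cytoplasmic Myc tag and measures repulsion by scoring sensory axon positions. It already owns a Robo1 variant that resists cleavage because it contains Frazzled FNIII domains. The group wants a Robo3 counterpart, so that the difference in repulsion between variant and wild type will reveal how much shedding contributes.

Robo3's surface supply is raised by RPTP69d. If repulsion roughly equals surface amount times activity per receptor, isolating shedding requires changing cleavage while preserving supply. On limited culture evidence, the Frazzled swap fails both conditions: Robo3 remains cleaved and loses detectable RPTP69d binding. Therefore, map Robo3's own cut from fragment sizes and mutate locally. Each cut converts one full-length molecule into one Myc fragment, so require fragment / (fragment + full-length) to fall. To preserve the rest, require Slit and RPTP69d co-immunoprecipitation and a normal RPTP69d-driven rise in surface / total receptor.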